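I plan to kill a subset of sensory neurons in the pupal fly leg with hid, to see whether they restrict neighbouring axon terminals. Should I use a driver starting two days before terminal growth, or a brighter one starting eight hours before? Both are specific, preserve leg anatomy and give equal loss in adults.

Best answer: Equal endpoints don't establish equal coverage along the way, and targets that haven't yet succumbed can mask an effect. Transfection has a comparable trap. For unknown reasons, cells showing one plasmid's marker often fail to express the others, so trusting that marker understates output.

Adult loss is your marker. With the later driver, axons might still occupy their territory during growth, making restriction appear weak.

In the pupal brain, hid can leave about half the membrane signal beyond 50 hours, even when adults lose 95%. Leg neurons may go faster, so favour the early driver provisionally. Coexpress membrane GFP with each, and measure terminal signal against neuropil stain and same-age controls early, midway and late in growth. Use whichever leaves less then.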